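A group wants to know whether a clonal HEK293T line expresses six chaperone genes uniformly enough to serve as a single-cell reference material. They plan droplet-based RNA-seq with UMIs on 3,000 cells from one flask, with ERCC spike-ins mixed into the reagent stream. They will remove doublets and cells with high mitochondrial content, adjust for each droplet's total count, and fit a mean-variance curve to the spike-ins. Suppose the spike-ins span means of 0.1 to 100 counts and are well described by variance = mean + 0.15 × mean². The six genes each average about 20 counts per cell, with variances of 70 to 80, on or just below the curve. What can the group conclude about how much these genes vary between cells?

At a mean of 20 counts, sampling alone contributes a variance of about 20. The genes show 70 to 80, leaving 50 to 60 unexplained, equivalent to a coefficient of variation of 35 to 39 percent. The spike-in curve predicts 80 and would label all of that technical, so I need to know what produces its own 39 percent excess.

Random loading of spike-in molecules cannot do it, because random loading followed by random capture is already covered by the Poisson term. UMIs remove most amplification noise. Droplet volumes probably vary by around 10 percent, supplying only 0.01 of the 0.15. Differences between beads could be larger, but they affect total counts too, so the adjustment should largely cancel them.

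That adjustment treats the two kinds of RNA differently, though. The total comes mostly from the cell, whereas the spike-in dose is independent of it. A cell with twice the RNA has its chaperone counts properly rescaled, while its spike-ins are artificially halved. Cycling cells span roughly twofold in content, and uneven lysis widens that, so totals could easily vary by 30 to 40 percent even after doublets and damaged cells are removed. Squared, that gives 0.09 to 0.16, enough to explain most or all of the fitted term.

The normalization therefore probably adds variance to the spike-ins while removing it from the genes, though results differ between labs on whether spike-ins show more technical noise than endogenous genes. Their agreement could simply be a coincidence of scale.

I would conclude only that these genes vary by at most roughly 40 percent in relative abundance, and that uniformity has not been shown. Much of that variation could be biological. My one check would be to refit the spike-ins from raw counts, scaled by their own total in each droplet, expecting the quadratic term to fall sharply. I am confident that the present curve cannot certify a reference material, though less sure how much of the excess belongs to the cells.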